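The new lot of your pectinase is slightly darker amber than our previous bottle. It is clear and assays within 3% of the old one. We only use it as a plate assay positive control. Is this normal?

Yes, that's normal. Pectinase preparations are usually fungal fermentation products, and their colour varies from lot to lot with the amount of pigment carried over from the broth. A clear solution that assays within 3% of your old bottle is fine as a plate assay positive control, so use it at the same dilution and store it as the label directs.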